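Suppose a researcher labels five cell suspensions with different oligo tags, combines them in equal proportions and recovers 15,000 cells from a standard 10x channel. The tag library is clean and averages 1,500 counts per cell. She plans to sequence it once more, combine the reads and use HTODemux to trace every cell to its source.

Question 1: Will the additional reads help?

They may hurt. Past an optimum, HTODemux and GMM-Demux can increasingly reject singlets as doublets. Clean libraries need only about 100 counts. Evidence is sparse, so she should locate her own optimum by downsampling.

Question 2: What should she do instead?

She should run demux_tags or deMULTIplex2 and compare doublet calls with the cross-sample expectation, 0.8% per thousand cells × 15 × (1 − 1/5) = 9.6%.

Question 3: Do fewer doublets prove a replacement is better?

No. Real doublets can slip past hashSolo or lenient hashedDrops. She should also count unassigned cells, which default hashedDrops can inflate.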